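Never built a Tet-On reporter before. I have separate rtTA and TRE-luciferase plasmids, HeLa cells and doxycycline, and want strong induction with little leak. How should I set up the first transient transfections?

Start with a small grid of plasmid ratios, each with and without doxycycline. Leak mostly comes from excess TRE plasmid, so using little of it usually gives the best fold induction.

1. Seed about 10,000 HeLa cells per well in a white 96-well plate, aiming for 70 to 80% confluence the next day. Use tetracycline-free serum, since ordinary serum can contain enough to switch the reporter on.
2. Try 5, 15 and 45 ng of TRE-luciferase per well, each with 5, 15 and 45 ng of rtTA. Add 2 ng of a constitutive Renilla plasmid, assuming your reporter is firefly, and make up to 100 ng with empty vector.
3. Include each reporter dose without rtTA to measure promoter leak, and untransfected wells for background.
4. Transfect with about 0.2 µl of Lipofectamine 3000 plus P3000 per well, or your usual reagent. Make one mix per condition for six wells plus spare, so that three induced and three uninduced wells share the same complexes.
5. After four to six hours, change to medium with or without 1 µg/ml doxycycline. Keep the stock at 1 mg/ml in water, frozen in aliquots away from light.
6. Run a dual luciferase assay 24 hours later. Subtract background, divide firefly by Renilla, and compare induced with uninduced wells. Leave empty wells between these groups, because light spillover can look like leak.

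Choose the mix with the lowest uninduced signal that still induces strongly, then titrate doxycycline from 1 to 1,000 ng/ml. Around 100-fold induction is a good transient result, although older versions often give less.

If leak is high without rtTA, reduce the reporter or switch to TRE-Tight or TRE3G. If it appears only with rtTA, reduce rtTA and check the serum. Weak induction with healthy Renilla calls for fresh doxycycline and more rtTA, whereas low Renilla points to poor transfection. Should you need tighter control, make a stable line and screen clones.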